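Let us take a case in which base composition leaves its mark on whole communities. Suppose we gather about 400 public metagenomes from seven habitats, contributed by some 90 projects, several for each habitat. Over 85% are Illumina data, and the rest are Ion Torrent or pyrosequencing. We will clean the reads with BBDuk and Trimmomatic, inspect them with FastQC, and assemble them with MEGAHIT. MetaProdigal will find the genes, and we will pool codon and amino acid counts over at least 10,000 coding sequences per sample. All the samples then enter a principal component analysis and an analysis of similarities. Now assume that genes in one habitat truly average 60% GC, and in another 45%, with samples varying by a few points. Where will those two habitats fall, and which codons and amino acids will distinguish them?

We notice that Ion Torrent and pyrosequencing are prone to insertions and deletions in homopolymers, which can shift reading frames, whereas Illumina mostly makes substitutions. Could mixing them move our habitats? These platforms supply under 15% of the data, each habitat draws on several projects, and trimming and assembly remove many errors. What remains affects roughly one base in a hundred at worst and hardly alters GC content, so we can set it aside against a gap of 15 points.

We should see two well-separated groups along the first principal component, which will largely track GC, and a pairwise ANOSIM R approaching one for codons. The 60% habitat will favour codons ending in G or C, such as GCC, CGC, CTG and GAG. The 45% habitat will use more ending in A or T, such as AAA, AAT, TTT and GAA. Amino acids will shift less, because protein function constrains them. We will find more alanine, glycine, proline and arginine at high GC, and more lysine, asparagine, isoleucine, phenylalanine and tyrosine at low GC.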